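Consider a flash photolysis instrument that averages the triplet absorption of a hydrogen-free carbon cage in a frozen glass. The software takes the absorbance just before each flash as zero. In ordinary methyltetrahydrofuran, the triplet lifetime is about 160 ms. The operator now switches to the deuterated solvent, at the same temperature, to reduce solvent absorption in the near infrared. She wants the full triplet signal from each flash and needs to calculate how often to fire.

Triplets disappear through parallel routes, so dN/dt = −(k_intrinsic + k_matrix)N, and 1/τ is the sum of those rates. The matrix term can depend on solvent isotopes whether or not the cage carries hydrogen, plausibly because C–D vibrations accept energy less readily than C–H vibrations.

If deuteration removes Δk, then

τ_D = τ_H/(1 − Δk τ_H).

For Δk of order 1 s⁻¹, a millisecond triplet barely changes. Here the total rate is only about 6 s⁻¹, so the loss matters. Reusing 160 ms could leave unexpected survivors, whose absorption would be subtracted as baseline.

The fraction surviving one period is exp[−1/(fτ)]. Requiring it to be at most r gives

f ≤ 1/[τ ln(1/r)].

Provisionally take τ_D as 1.3 to 1.4 times τ_H, or up to 225 ms. For r = 0.01, this suggests about 0.9 Hz.

That multiplier is poorly established across compounds, so she must measure τ_D. She should record 1.5 s decays at 0.4 Hz, recalculate f from the fit, and verify that halving f alters neither amplitude nor lifetime.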